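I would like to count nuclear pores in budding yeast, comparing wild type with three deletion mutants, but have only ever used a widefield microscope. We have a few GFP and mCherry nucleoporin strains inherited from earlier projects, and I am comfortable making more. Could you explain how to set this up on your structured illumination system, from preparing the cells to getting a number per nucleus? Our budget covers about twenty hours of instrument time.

I'd use 3D-SIM on lightly fixed cells with the same endogenous GFP nucleoporin in all four strains. Different tagged nucleoporins can give different counts in fission yeast, even at similar brightness, and may in yours too, so mixing inherited markers could mimic a mutant effect. Nup49 is a common choice, and GFP survives SIM better than mCherry. Verify inherited strains by PCR and check growth, since tags can sicken mutants.

- Grow cells in synthetic complete medium to an OD600 of about 0.5, with extra adenine for ade2 strains to reduce autofluorescence.
- Fix for 15 minutes in 4% methanol-free formaldehyde with 100 mM sucrose, then wash in PBS.
- Attach cells to concanavalin A-coated #1.5H coverslips, mount in nonhardening antifade, and image that day.
- Use 488 nm excitation and 125 nm steps through the whole nucleus, starting near 50 ms exposures and keeping bleaching below about 30%. Get help matching the immersion oil, because mismatch creates false spots.
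- Reconstruct identically, then count in 3D with TrackMate or Imaris, starting at 120 nm spot diameter and checking overlays blind.

Allow four hours for training and a pilot, twelve for three independent repeats of about 30 nuclei per strain, and four spare. Include wild type in every repeat and express each mutant relative to it. Compare cells with similar bud sizes, since pore number rises through the cycle.

Expect counts below the roughly 65 to 180 seen by electron microscopy, because close pores merge. Screen the mutants on your widefield first: any with clustered pores will need total envelope fluorescence or electron microscopy instead.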